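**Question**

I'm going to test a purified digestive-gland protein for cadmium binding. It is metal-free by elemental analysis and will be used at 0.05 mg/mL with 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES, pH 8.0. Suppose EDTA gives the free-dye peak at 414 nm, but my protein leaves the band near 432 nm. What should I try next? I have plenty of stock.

**Best answer**

People will suggest that the sites are already occupied, but your elemental analysis excludes that.

Notice that your control would only prove that the signal can appear when the sample is absent. Samples can interfere with the very reagent that reports on them, and then adding more may gain you nothing. Plant biologists face this with caterpillar regurgitant, which sets off a peroxide burst in rice leaves yet suppresses the luminescence used to see it.

Your protein could similarly be doing two things, taking cadmium from TPPS and then binding the emptied dye. Protein-bound TPPS absorbs at longer wavelengths, and the two bands are just 18 nm apart, so successful competition can look like no reaction. You would be writing off a real binder.

Leave the protein concentration alone and repeat with 0.1% SDS, which suppresses this masking. Add it once the cadmium complex has formed, then add protein and scan from 400 to 450 nm against a protein-free blank. Include 0.1 mg/mL lysozyme as a nonbinder, and a cuvette with both EDTA and your protein, which should now peak at 414 nm. If those controls behave, a gain at 414 nm with a loss at 432 nm is a hit to confirm by calorimetry.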